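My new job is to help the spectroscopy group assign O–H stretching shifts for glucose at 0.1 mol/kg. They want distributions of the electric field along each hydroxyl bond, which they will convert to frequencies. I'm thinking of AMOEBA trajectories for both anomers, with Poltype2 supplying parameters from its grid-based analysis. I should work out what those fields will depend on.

The fields depend on where nearby water sits, so I need the hydroxyl–water attraction right. Left alone, Poltype2 shrinks the hydroxyl oxygen quadrupoles to 0.7, and glucose's hydration free energy ends up some 4–5 kcal/mol above the familiar −25.5. Keeping the whole gas-phase quadrupole nearly removes the gap, though I remember that not every derivation agrees on that target.

Whole quadrupoles also make the hydrogen bonds donated to water persist longer. Those lifetimes agree with an ab initio estimate for β-glucose but run longer than the α estimate, which might be undersampled. I'll keep the anomers separate and test the predicted frequencies against the spectra.

Before collecting fields, I'll look up the factor in my file and calculate β-glucose hydration at both 0.7 and 1.0, with all else fixed. Getting about −25 at 0.7, or an overshoot of several kcal/mol at 1.0, would keep me on the default. The poorer diffusion at 1.0 only needs checking if the group goes beyond 0.5 mol/kg. If I see about −20.5 and −26, I'll collect the fields at 1.0.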